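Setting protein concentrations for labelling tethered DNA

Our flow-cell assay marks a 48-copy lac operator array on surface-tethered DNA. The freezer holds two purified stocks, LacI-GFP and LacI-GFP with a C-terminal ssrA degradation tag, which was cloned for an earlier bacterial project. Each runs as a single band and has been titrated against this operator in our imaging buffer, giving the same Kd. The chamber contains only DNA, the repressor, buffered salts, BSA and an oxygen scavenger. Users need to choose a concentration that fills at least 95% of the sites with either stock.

Calculate occupancy from free concentration and the measured Kd, and treat both stocks alike.

A degradation tag matters when a protease removes repressor from DNA at a rate comparable to or faster than dissociation. The apparent Kd then becomes (koff + kdeg)/kon, using the dissociation, degradation and association rate constants. This is why cells with destabilised LacI can have faint spots despite ample free protein, and why stable protein from a weak promoter is preferred there. Our chamber contains no protease to act on the tag. Thus kdeg is zero and the ordinary equilibrium calculation holds.

1. Take the Kd from the titration in imaging buffer. Salt strongly affects repressor binding, so a value from another buffer may not apply. The matching titrations also show that the tag does not itself hinder binding.
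2. Calculate the required free concentration from occupancy = C/(Kd + C). For 95% occupancy, C is 19 times Kd. Use the same concentration units and oligomer convention as the titration.
3. Dilute either stock to that concentration in buffer containing BSA. The carrier limits losses to tube walls, which matter in dilute solutions.
4. Flow in enough solution to supply a large excess of repressor over operators. This keeps the free concentration close to the concentration you prepared.
5. Wait until spot intensity stops rising, imaging sparingly to avoid bleaching. The formula describes equilibrium, which can take a while to reach at low concentration.
6. Double the concentration in one test lane. Spots should brighten by only a few percent, confirming that the array is nearly full.
7. Record data at the original concentration, since extra protein mostly adds background.

Either stock will do. There is no need to reclone the tagged version or to add more of it to compensate for the tag.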